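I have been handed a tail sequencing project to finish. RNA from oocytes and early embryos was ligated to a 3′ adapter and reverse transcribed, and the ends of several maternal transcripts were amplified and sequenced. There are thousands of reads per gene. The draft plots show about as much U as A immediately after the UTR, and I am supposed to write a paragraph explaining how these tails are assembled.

Every one of those reads came through the same ligation and PCR workflow. That workflow can show abundant U at the first tail position where other methods find little. Since any bias would be shared across the reads, I cannot clear it by analyzing them again.

I will check the junctions against the genome and calculate, at each position, U calls divided by tails reaching that far. But what I really need is a different library from the same stages. Ribodepleted RNA-seq would do, since a few dozen reads crossing a transcript's junction can separate roughly half from a few percent. Cloning the existing products for Sanger sequencing would only test the sequencing and processing.

For each gene, I will list counts by method and ask whether non-A bases appear, how often, and where. If the early U holds up, I will look for U followed by A within single reads before suggesting an order of addition. Until then, my paragraph describes an amplicon observation that may be technical, and it offers no assembly model.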